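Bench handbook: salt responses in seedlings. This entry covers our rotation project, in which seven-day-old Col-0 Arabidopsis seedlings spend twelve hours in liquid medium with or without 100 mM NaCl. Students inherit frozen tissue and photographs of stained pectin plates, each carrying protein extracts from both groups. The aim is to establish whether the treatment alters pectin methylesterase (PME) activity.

Both groups were assayed in one gel, which erases their ionic differences. Because salt apparently activates existing PME without adding more, matching halos settle little.

1. Extract in 500 mM KCl, so controls never receive NaCl.
2. Run each extract on gels with and without 100 mM added NaCl, because this contrast reveals direct stimulation.
3. Match protein and buffer volumes, since potassium also influences PME.
4. Blot both groups' wall pectin with antibody 2F4, because gels cannot show de-esterification in seedlings. A stronger signal after salt supports activation there without proving it.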